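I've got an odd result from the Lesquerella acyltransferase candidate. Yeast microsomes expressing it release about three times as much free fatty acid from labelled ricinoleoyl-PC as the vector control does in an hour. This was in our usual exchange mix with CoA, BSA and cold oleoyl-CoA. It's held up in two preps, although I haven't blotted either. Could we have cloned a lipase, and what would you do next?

A lipase is possible, but my bet is that you have the acyltransferase you wanted. Running backwards, it would move ricinoleate from PC onto CoA, and yeast thioesterases would then rapidly release the free acid. BSA and cold oleoyl-CoA barely protect ricinoleoyl-CoA, so expect mostly free acid. Hydrolysis during workup could add to that.

Run candidate and vector microsomes in the full mix, with and without the CoA scavenger DTNB in excess over free thiols. Also try a mix lacking both CoA and oleoyl-CoA, since the latter supplies CoA as it is used. Wash the microsomes first, include a boiled control, and sample at 0, 5, 15, 30 and 60 minutes, counting PC, free fatty acid and acyl-CoA, including that on the precipitated BSA.

If the extra release needs CoA, that supports transfer followed by hydrolysis, even if labelled acyl-CoA never accumulates. In that case, calculate rates from acyl-CoA plus free acid, minus the vector control, over the linear range. If release persists without CoA and with DTNB, take phospholipase activity seriously. Mutating the predicted catalytic residue would then help show whether it belongs to your protein or to an induced yeast enzyme.

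Alongside this, run a forward assay with lyso-PC and labelled oleoyl-CoA, because activity well above the vector control is your quickest positive evidence. Blot both preps when convenient, although that cannot distinguish the mechanisms.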